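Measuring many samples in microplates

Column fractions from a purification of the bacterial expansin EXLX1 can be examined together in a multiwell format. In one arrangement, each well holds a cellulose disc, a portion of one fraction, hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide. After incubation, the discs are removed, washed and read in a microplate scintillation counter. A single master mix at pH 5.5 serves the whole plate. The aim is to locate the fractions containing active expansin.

The shared master mix puts every well at the pH least likely to reveal expansin. Although HTG itself works best at pH 5.5, its stimulation is negligible there, intermediate at 6–6.8 and greatest at 4.5. Changing the vessel or counter does not remove this problem.

Devote a preliminary plate to known active expansin and matched buffer, in triplicate at final pH values of 4.5, 5.5, 6 and 6.8. Include inactive-HTG wells and subtract their counts. For each pH, divide the expansin signal by the buffer signal, and adopt the condition with the highest repeatable quotient and ample counts above background. This plate matters because the pattern has little independent confirmation. Exchange the fractions into one buffer so that they do not alter the chosen pH.

Fractions also differ in total protein, which could create false peaks, apparently by keeping HTG from being immobilised on the discs. Supply every well with 0.33 mg/ml bovine serum albumin and retest positive fractions with more. Stimulation by expansin withstands even a roughly thousandfold excess of albumin.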